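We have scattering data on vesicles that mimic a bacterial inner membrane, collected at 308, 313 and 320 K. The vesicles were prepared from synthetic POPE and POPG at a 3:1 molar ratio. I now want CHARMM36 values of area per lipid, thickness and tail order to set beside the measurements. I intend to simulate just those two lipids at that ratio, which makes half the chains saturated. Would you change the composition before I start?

Natural extracts stay fluid partly through their many minor chains, so a model retaining only the dominant ones can become too ordered, particularly in the cold. There, one preserves the saturated fraction, using a lipid with two kinked tails if needed, and replaces native 18:1 Δ11 with the more centrally kinked Δ9. That fix has a mixed record and needs checking against a full-composition simulation.

Your vesicles, however, contain just two synthetic lipids. Your model omits nothing, and 50% saturation is the true value, so go ahead as planned.

Build both leaflets with POPE and POPG at 3:1, hydrate them well, and add counterions and salt to match your buffer. Equilibrate at each experimental temperature until the area stops drifting, then collect independent replicates. Divide the lateral box area by the number of lipids per leaflet, calculate tail order parameters, and define thickness as your scattering analysis does. Comparing calculated and measured form factors gives the most direct test. Altering the tails would only move the model away from your sample.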